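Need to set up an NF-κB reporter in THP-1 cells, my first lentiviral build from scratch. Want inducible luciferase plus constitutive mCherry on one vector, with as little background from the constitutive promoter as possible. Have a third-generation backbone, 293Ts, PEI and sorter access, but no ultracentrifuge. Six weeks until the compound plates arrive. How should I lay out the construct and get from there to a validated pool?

Put both cassettes forward in a self-inactivating backbone, reporter first: four or five NF-κB sites, a minimal TATA promoter, luc2P, then human PGK driving mCherry, and WPRE. PGK has little enhancer activity and points away from luciferase. Avoid an internal CMV promoter, which responds to NF-κB, and any polyA signal between cassettes, which truncates the genome.

- In weeks one and two, clone and sequence the plasmid while expanding mycoplasma-free THP-1 cells.

- In week three, transfect a 10 cm dish with 10 µg transfer, 5 µg gag-pol, 2.5 µg Rev, 3 µg VSV-G and 60 µg PEI. Change medium overnight, then harvest and filter at 48 hours. Spinfect with several dilutions of unconcentrated supernatant (800 g, 60 minutes, 8 µg/mL polybrene).

- In week four, sort at least 200,000 mid-intensity cells from a well that is 10 to 30% positive, favoring single copies.

- In weeks five and six, expand, freeze and run TNF (0.1 to 100 ng/mL) and LPS dose responses, reading at four to six hours. Aim for tenfold induction, suppression by an IKK inhibitor and Z′ above 0.5.

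If transduction is poor, concentrate with PEG. If background is high, rest the cells longer and keep them below 10^6/mL before trying clones. Ready-made reporter virus is your fallback if cloning slips. Counterscreen hits for toxicity and direct luciferase inhibition, which mCherry won't reliably reveal.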